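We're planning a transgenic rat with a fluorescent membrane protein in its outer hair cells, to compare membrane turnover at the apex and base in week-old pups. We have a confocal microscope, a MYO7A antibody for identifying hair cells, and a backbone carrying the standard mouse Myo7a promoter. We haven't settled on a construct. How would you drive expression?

Be careful about letting one signal vouch for another. Wherever that happens, some cells may show the first and lack the second. Cultured cells given several plasmids often express one but not the rest, for unknown reasons. Likewise, MYO7A staining won't guarantee promoter activity, and you could lose the basal half of your comparison.

In mice, that promoter tracks only the canonical isoform. It is strong in inner hair cells, weak in apical outer hair cells and essentially silent in basal ones, which probably use another start site. In rats I can only suspect the same, but I would choose something else. Pou4f3 regulatory elements are one candidate. In week-old pups, score inner and outer hair cells separately in each turn, normalising to MYO6, and proceed if basal and apical outer hair cells both express well.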